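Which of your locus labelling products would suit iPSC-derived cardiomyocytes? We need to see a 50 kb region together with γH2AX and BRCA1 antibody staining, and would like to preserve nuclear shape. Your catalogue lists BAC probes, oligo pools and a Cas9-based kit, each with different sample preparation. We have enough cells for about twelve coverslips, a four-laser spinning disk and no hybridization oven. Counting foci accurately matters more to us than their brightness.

I'd choose the oligo pool. BACs typically span 100 to 200 kb, overshooting your region, and Cas9 labelling avoids heat but is most dependable on repeats.

1. Order roughly 500 or more oligos in far-red, leaving green and red for antibodies.
2. Fix in 4% formaldehyde for 10 minutes, permeabilize, immunostain and post-fix. Never let the cells dry, as this flattens nuclei.
3. Denature in 50% formamide on a heat block at about 78°C for 3 minutes, then hybridize overnight in a humid box in a 37°C incubator.
4. Collect stacks at 0.2 to 0.3 µm steps.

Use three coverslips first to compare antibodies alone, FISH alone and both. If heating alters focus counts, image the antibodies before FISH and relocate the cells. Polyploid cardiomyocytes can show more than two locus spots.

If you try Cas9 with methanol and acetic acid, fix in methanol and finish both antibody steps first, without formaldehyde. Acid extracts histones, but completed staining can survive. Results vary between labs, so check counts and nuclear shape against methanol alone.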